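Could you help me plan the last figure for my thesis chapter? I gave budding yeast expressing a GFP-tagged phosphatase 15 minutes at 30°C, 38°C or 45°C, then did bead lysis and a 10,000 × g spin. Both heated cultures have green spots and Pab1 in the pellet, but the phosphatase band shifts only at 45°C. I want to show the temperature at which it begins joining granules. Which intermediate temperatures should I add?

Revisit 38°C first, because your apparent threshold may mark where the phosphatase starts surviving extraction. Pab1 can stay in the pellet while weaker partners wash out.

When heating ends, divide each culture, including the 30°C control. Harvest one portion directly. Give the other 1% formaldehyde for an hour in ice water, followed by 0.1 M glycine, before washing and lysis. If only fixed cells show a pellet-to-supernatant ratio above their matching control, recruitment at 38°C is probably real but labile. These conditions are lightly tested, so blot for cytosolic Pyk1 and reduce fixation if it sediments.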